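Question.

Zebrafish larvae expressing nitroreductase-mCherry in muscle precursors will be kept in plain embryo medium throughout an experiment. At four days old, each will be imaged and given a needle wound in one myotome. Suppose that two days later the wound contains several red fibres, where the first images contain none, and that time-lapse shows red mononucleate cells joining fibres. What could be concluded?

Model answer.

The obvious objection is that the fibres were red all along, but the first images exclude that.

The design does infer ancestry from a durable protein, and such a label can mislead if it escapes its original cells and lodges elsewhere. With this transgene, that probably happens when metronidazole kills precursors and injured fibres take in the released mCherry. They turn briefly red without fusion and have to be left out of lineage counts.

That artefact requires ablation as well as injury. These larvae stay in plain medium, and nitroreductase does not ablate cells without its prodrug. Wounding alone does not produce the effect.

The ordinary interpretation therefore stands: labelled precursors contribute to repair, as the observed fusion confirms. Count the newly red fibres in each wound and report them as having received a precursor contribution.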